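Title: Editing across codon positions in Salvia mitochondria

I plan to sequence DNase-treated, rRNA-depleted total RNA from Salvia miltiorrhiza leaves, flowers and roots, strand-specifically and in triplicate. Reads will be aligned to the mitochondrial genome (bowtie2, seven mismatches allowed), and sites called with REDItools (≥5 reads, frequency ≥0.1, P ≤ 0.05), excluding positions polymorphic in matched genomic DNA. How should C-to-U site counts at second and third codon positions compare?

Second-position sites should clearly outnumber third-position sites, probably by three- to fivefold. As a rough estimate, expect 50–60% of coding sites at the second position, about a third at the first and 10–15% at the third, in all three organs.

Plant mitochondrial editing mostly restores conserved amino acids. A C-to-U change at the second position always alters the residue, commonly Ser to Leu, Pro to Leu or Ser to Phe, so selection maintains efficient editing there. At the third position the change is always synonymous. Those sites are fewer and often only partly edited, so some will also fall below your 0.1 cutoff.

Could transcripts from nuclear copies of mitochondrial DNA pass as edits? They would have to supply at least 10% of the reads at a site, yet such copies are mostly silent, while mitochondrial mRNAs are abundant. Your genomic DNA filter adds further protection. A few stray calls could not erase a gap this large among several hundred coding sites, so the order should be second, then first, then third.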